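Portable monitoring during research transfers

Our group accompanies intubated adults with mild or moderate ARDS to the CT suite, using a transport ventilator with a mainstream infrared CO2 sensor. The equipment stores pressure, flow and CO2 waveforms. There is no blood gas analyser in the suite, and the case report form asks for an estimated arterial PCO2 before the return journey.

1. Have the clinician confirm stability, passive ventilation and tolerance of a pause. Use blood gases for severe ARDS, hypocapnia, instability or brain injury, where this procedure is unvalidated, and whenever tight control matters.
2. Log the ordinary end-tidal value for reference only, because it averages roughly 11 mm Hg too low.
3. Choose rate 10 and an inspiratory-to-expiratory ratio of 1:2 without altering oxygen. This gives slow lung units 4 seconds to empty.
4. Hold end-inspiration for 10 seconds. This is the essential step, as extending expiration alone appears to leave part of the gap.
5. Read the end of the first exhalation's plateau. Inspect the flow, since efforts can lower the result.
6. Enter that number without scaling for dead space, because the manoeuvre has already closed the average gap. Expect it to be 1–2 mm Hg high, with a standard deviation of about 3.
7. Return to the earlier settings. Do not average back-to-back holds, as each may influence the next.
8. On the ward, check this equipment against arterial samples taken just before a hold, because supporting evidence remains slim.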